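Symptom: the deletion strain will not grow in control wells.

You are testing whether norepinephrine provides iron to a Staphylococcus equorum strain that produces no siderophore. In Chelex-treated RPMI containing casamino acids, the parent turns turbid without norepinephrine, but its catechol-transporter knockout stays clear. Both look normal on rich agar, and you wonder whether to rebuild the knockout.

Possible cause: The knockout may be fine. Casamino acids can supply catechol-like molecules that bring iron in through the missing transporter, and Chelex cannot be trusted to remove them. The active compound remains unidentified.

Check: Leaving out norepinephrine, culture both strains in supplemented and unsupplemented medium, each with and without 20 µM FeCl₃. Suspect a hidden carrier when the supplement helps mainly the parent and iron evens them out. Verify by complementation.

Fix: Omit casamino acids. Should yield stay low despite iron, substitute purified amino acids and repeat the check.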